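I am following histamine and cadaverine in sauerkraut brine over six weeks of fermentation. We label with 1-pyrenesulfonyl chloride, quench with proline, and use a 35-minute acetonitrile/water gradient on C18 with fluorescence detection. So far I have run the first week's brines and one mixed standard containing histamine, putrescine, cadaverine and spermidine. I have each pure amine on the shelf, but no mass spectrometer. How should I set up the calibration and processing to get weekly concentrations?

Start with those separate bottles, because your four-amine mixture may contain six product peaks. The linear amines each contribute one, but completely labelled histamine can contribute three, apparently isomers. This rests on little published work, so verify it on your instrument.

Prepare each amine alone, with histamine at several levels, and overlay all 35 minutes on a reagent blank. You can manage without masses. Accept peaks that rise with the amount added and show excimer fluorescence, using 350 nm excitation and emission near 486 nm. Look for two early histamine peaks that resemble impurities and a late one immediately following cadaverine. Tune that pair to a resolution of 1.5 or better, or histamine will be counted as cadaverine.

Have the software calculate histamine response as A1 + A2 + A3, the confirmed areas, for every calibrant and brine. Tracking just one wastes an already weak signal, and a change in its share would look like a fermentation trend.

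Test spiked early and late brines too. If their slopes differ from the pure standards, use standard addition before sample preparation, dividing intercept by slope, and check recovery with fresh spikes.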